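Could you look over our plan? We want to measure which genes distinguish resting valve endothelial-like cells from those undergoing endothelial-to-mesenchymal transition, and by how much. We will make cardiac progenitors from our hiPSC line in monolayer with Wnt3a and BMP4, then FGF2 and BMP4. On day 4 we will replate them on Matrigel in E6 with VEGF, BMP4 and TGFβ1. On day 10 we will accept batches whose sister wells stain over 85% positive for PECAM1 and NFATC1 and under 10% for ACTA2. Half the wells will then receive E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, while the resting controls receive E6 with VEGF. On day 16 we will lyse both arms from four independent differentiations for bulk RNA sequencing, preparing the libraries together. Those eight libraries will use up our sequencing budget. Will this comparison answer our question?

Four independent differentiations, each split between the two arms, give you a sound paired comparison. You may miss subtle changes, but large ones should be clear, and preparing the libraries together keeps preparation date from posing as biology. Your media differ in VEGF as well as FGF2 and TGFβ1, so some genes will respond to those factors regardless of transition. That is tolerable if you describe the result as transition induced under these conditions.

Will your controls still be resting when you lyse them, though? Your staining shows that they are largely endothelial on day 10, but the RNA comes from day 16. These cells are made to be capable of transition, and they will just have spent six days in BMP4 and TGFβ1, both of which promote it. They then face six more in a minimal medium. VEGF supports endothelial identity and E6 contains no TGFβ, which helps, but nothing blocks TGFβ made by the cells or carried in Matrigel. Endothelial cells derived from hiPSCs are also prone to mesenchymal drift in culture, though findings on this vary from lab to lab.

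If they drift, you would be comparing an earlier stage of transition with a later one. Fold changes for genes such as ACTA2 and TAGLN would shrink, and genes that switch on early and then plateau could vanish from your list. All four differentiations could drift alike, so agreement among replicates would not warn you. With no day 10 libraries, you would struggle to spot this in the data, and you would have no money to repeat the experiment.

I can't tell how much your line will drift, but finding out is cheap. Keep the design, add sister wells for both arms, and repeat your staining on day 16 while the lysates wait in the freezer. Make libraries only if the controls still meet your day 10 thresholds and the treated cells have clearly gained ACTA2 and lost PECAM1. If the controls fail, fix their maintenance conditions before spending anything on sequencing.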